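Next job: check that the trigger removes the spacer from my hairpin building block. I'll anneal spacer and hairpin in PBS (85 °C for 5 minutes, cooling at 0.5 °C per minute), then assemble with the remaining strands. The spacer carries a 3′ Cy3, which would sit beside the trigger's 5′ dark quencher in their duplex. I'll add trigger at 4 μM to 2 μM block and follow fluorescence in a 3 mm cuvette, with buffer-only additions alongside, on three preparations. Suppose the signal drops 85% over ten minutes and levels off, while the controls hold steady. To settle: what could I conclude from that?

I first want to know whether adding 4 μM quencher could dim Cy3 without any binding, since buffer additions would not reveal that. A typical dark quencher absorbs at roughly 40,000 per molar per centimetre, giving an absorbance near 0.05 across 3 mm. Allowing for both excitation and emission, that costs about 10% of the signal at most, whereas an 85% loss needs an effective absorbance near 0.8. It would also appear on mixing. Collisional quenching is smaller still, because at this concentration encounters come tens of microseconds apart or more, while Cy3 stays excited for about a nanosecond. The steady controls cover dilution and bleaching.

Could the trigger bind without removing the spacer? If the labels meet at the toehold end, docking alone could quench. However, branch migration through a matched stretch normally finishes within seconds, so docked intermediates are unlikely to persist for ten minutes. The time course suggests a rate constant of roughly 2,000 per molar per second. That is well below the rate for a long, exposed toehold, but reasonable for a short or partly obstructed one in an assembled block.

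Then I consider whether the trigger is just capturing spacer that never assembled. With roughly stoichiometric strands slowly annealed at micromolar concentration, free spacer should be a minority, and it would hybridize within seconds. It cannot explain a large decline spread over minutes. The twofold excess also leaves about 2 μM trigger at completion, so the plateau should reflect exhaustion of accessible spacer.

I would conclude that the trigger removes the spacer from most blocks within about ten minutes under these conditions. I would not call the yield exactly 85%, because the remaining signal may include imperfectly quenched product, and a pre-annealed spacer–trigger duplex with the same excess trigger would calibrate that. Whether the hairpin then closes is a separate question that these labels do not report.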